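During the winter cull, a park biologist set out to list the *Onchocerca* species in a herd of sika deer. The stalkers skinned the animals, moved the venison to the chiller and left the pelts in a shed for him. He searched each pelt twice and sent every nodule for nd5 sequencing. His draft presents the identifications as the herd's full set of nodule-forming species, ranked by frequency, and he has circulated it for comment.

The searching was careful, but the ranking describes only what stayed on the pelts. In red deer, skinning sorts the species: *O. jakutensis* nodules stick to the hide, and *O. flexuosa* nodules are mostly left in the fascia over the back muscles. If something similar happens in sika, a whole species, along with the evidence of mixed infections, could have gone into the chiller. A second search of the pelt would not recover it.

The red deer evidence is slim, and sika may differ, so he should check directly. At the next cull, he should take animals regardless of visible lumps and tag each pelt to its carcass. Before anyone trims the meat, he should examine the inner pelt and the exposed fascia between shoulder blades and sacrum, including the thighs on both surfaces. Identifying the worms by morphology and nd5, then tabulating species by surface, will show what pelts miss.

Meanwhile, the draft should list the species confirmed on pelts, mark the carcasses as unexamined, and drop the claims about completeness and rank.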